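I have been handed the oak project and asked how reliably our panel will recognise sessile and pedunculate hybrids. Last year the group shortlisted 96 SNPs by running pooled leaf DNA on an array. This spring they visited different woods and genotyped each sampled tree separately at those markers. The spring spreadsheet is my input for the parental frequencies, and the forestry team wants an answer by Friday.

Do these frequencies need shifting toward each other first? That would matter if they were estimated from mixed DNA, where noisy signals and missed rare alleles can make species look too distinct. But the pools only supplied the shortlist. Every number entering my simulation comes from individual genotypes, and the new woods played no part in marker choice. Any SNP the pools flattered will simply show its ordinary performance here. I will count alleles, simulate parents, F1s and backcrosses from the unadjusted frequencies, and report classification rates.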